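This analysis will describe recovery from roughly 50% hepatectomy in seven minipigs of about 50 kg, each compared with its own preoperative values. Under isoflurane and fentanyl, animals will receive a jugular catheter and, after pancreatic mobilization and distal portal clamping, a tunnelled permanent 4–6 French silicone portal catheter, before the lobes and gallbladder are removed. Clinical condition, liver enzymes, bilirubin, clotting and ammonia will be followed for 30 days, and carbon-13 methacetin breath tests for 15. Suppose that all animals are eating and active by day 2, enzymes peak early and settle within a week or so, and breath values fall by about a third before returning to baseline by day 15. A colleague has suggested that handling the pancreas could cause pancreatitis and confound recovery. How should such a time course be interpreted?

Your colleague's concern has a real basis, since mobilizing the pancreas can bruise it or disturb its drainage, and portal clamping briefly congests it. To confound this time course, though, the injury would have to cause a sustained systemic illness. Pancreatitis of that severity usually appears within the first few days as poor appetite, vomiting, abdominal pain and lethargy. Seven animals all eating and active by day 2 make that unlikely. A brief rise in amylase or lipase is plausible and could be checked in stored serum, but irritation that mild would contribute little beside the loss of half the liver.

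The other consideration is that comparison with preoperative values captures the whole procedure. Anaesthesia, clamping and muscle incision can all add to the early enzyme peak, particularly AST, and postoperative inflammation can depress the cytochrome P450 activity that methacetin measures. These effects matter if you want to assign the exact depth of the early dip to lost tissue. They should largely fade within days, however, and would not undermine a description of recovery over two weeks.

I would interpret this as uncomplicated recovery from a well-tolerated hepatectomy. The enzyme peak reflects transient surgical injury, while the breath values show a temporary loss of metabolic capacity that is restored by day 15. A fall of only a third after removing half the liver is reasonable, because the remnant has functional reserve, receives more portal flow per gram and starts regenerating quickly. Normal or promptly normalizing bilirubin, clotting and ammonia would support that reading. Describe it as functional recovery after resection with portal catheter placement, since restored liver volume would need imaging or weights. You can say that there was no clinical evidence of pancreatitis, and I see no reason to change the design on that account.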